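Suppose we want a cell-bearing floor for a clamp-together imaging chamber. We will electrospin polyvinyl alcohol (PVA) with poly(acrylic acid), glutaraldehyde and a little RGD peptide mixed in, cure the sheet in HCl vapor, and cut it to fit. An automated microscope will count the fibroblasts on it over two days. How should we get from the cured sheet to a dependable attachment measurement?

A quick count on water-rinsed sheets would score cells as attached when many were merely resting there. Curing makes these fibers survive water, but the blended peptide seeps out over about a day. Your microscope will show a perfectly good mesh while the cells gather into clumps or lift away.

So make the first bath after curing 1 M NaOH, for 12 hours at room temperature. Then wash with culture medium until its pH stays normal, and assemble the chamber. The peptide now stays in the sheet, and adhesion improves as a result, although how the alkali holds it is unknown. Loading extra RGD won't do the same job.

To confirm the benefit, prepare sheets with and without RGD, give each kind either water or NaOH for 12 hours, and wash them all to the same pH. A few hours after seeding, shake at 50 rpm for 10 minutes, then image what remains attached. When the alkali-treated RGD sheet beats both alkali-treated plain PVA and the water-soaked RGD sheet, start your imaging run.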